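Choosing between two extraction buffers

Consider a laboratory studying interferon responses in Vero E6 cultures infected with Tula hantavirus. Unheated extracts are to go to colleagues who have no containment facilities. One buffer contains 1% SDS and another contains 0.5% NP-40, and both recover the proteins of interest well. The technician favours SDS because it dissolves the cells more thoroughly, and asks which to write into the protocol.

NP-40 is the better candidate. Half an hour in unheated SDS can leave hantavirus-infected cells infectious, although the same detergent rapidly inactivates free particles. Chemical harshness is therefore no guide.

The case for NP-40 rests on little evidence, so check it locally. Expose the maximum load of infected cells to the minimum buffer volume for 30 minutes, remove the detergent by ultrafiltration, and inoculate fresh cultures, including controls proving that survivors could grow. After at least 7–9 days, plaque-assay the medium with immunostaining. Any positive replicate disqualifies the buffer, and shipment needs biosafety authorisation.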